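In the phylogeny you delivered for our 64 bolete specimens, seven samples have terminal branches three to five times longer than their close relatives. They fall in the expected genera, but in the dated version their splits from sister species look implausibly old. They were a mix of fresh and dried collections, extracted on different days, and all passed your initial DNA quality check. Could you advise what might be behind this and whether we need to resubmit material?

Please don't resubmit yet. The likeliest cause is sequence error from low coverage or degraded DNA, which an initial quality check can miss. Errors lengthen terminal branches, which dating then reads as extra time.

We would first compare coverage and per-locus branch lengths for the seven. Excess changes throughout suggest poor base calls, needing stricter filtering and trimming. Mixed reads suggest contamination, including the Hypomyces moulds common on boletes. A few extreme loci suggest misalignment or paralogues, which can be corrected or removed.

We would then rebuild and redate the tree with and without those samples. Please treat the current dates as provisional, and tell us which seven were dried or visibly mouldy. Only samples left with too little clean data would need resubmitting, ideally as silica-dried inner flesh.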